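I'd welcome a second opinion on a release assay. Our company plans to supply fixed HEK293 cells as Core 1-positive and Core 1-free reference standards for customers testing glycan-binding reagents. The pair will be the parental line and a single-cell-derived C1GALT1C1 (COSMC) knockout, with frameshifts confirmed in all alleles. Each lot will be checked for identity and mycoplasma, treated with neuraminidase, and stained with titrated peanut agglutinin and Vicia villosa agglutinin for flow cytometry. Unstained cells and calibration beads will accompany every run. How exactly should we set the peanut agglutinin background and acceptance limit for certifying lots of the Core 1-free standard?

I first need to decide what a cell with no Core 1 should look like in this assay. Unstained cells give autofluorescence and beads standardize the instrument, but neither measures lectin background. Neuraminidase exposes galactose on N-glycans and glycolipids that peanut agglutinin can bind, so a truly negative cell may sit well above unstained. Lactose competition would remove that binding along with real Core 1 binding, so it cannot separate them.

Could an early COSMC knockout lot define the baseline? That assumes the very claim being certified. COSMC is the chaperone, and the synthase, C1GALT1, is still encoded. Confirmed frameshifts make functional COSMC unlikely, but a little enzyme might fold without it. I am unsure whether that happens appreciably in this clone, yet it matters for a product sold as free of Core 1. Strong Vicia villosa staining would not exclude it, since abundant Tn can coexist with a little Core 1.

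Failed desialylation could also hide Core 1, but the parental cells treated alongside should reveal that by staining weakly.

I would therefore define background with a sequence-confirmed C1GALT1 catalytic knockout in the same parental line, fixed, desialylated and stained identically in every run. Across independent preparations, I would establish the variation in its bead-calibrated median and set the limit at its mean plus three standard deviations. I would also gate at its 99.9th percentile, provisionally allowing 0.5% of a lot above that gate, and verify this sensitivity with small parental admixtures. A run counts only if the parental cells are strongly positive.

Lots meeting both limits can be certified as having no Core 1 detectable by this assay. If the COSMC clone consistently exceeds them, I would supply the C1GALT1 knockout as the negative standard.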